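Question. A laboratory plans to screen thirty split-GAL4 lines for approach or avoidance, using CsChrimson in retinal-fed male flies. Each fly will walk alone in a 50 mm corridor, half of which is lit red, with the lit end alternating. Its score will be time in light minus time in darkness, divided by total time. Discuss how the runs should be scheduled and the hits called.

Model answer. The score measures the response to an entire treatment, whereas a hit is a claim about one part of it. Unless an inactive version is delivered in the same way, effects common to all such treatments will appear specific, and will replicate well. Thus a compound may repeatably raise a protein's melting temperature, yet a detergent does the same, probably by sticking weakly to oily surfaces.

Here the shared treatment is red light falling on flies with split-driver and effector transgenes. In quadrant arenas, empty split-GAL4 controls can prefer that light, even when empty conventional GAL4 controls are indifferent. The evidence is sparse and the cause unknown, so the same bias in corridors is only suspected. If present, it would yield false approach hits and leave aversive lines sitting at zero.

Every session should therefore include both empty hemidrivers crossed to the same effector stock, with matched retinal, rearing and illumination. These flies will show whether there is an offset and whether it is stable across days. For each line, subtract the control mean, and use the standard error √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n counts independently tested flies. Call hits from these differences, correcting for thirty comparisons.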